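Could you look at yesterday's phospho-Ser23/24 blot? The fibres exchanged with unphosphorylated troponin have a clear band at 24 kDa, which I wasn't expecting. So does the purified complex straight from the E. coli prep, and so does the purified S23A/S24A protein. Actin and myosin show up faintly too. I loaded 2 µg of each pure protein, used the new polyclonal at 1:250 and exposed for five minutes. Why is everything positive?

From your description, you most likely have too much protein and antibody, so weak nonspecific binding looks positive. E. coli troponin should be unphosphorylated and S23A/S24A cannot be phosphorylated at those sites, so that signal is not phospho-Ser23/24. The actin and myosin bands point the same way.

Repeat with 20 to 50 ng of pure protein and about 1 µg of fibre protein. Try the primary at 1:1,000 and 1:5,000, block with 5% BSA in TBST, wash thoroughly and expose for 5 to 60 seconds. Include equal amounts of PKA-treated wild type and S23A/S24A, and choose conditions where the first is strong and the second blank.

If the mutant still shows, the polyclonal probably contains antibodies against the unphosphorylated protein. Preabsorb it with excess unphosphorylated troponin, change antibody, or use Phos-tag with a total troponin I antibody.

The exchanged fibres may keep a real band from residual native troponin I, so run unexchanged fibres alongside. In fresh fibres exchanged with ATP, retained kinases may also phosphorylate the incoming protein. If a real band persists and you need an unphosphorylated baseline, apply lambda phosphatase after exchange.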